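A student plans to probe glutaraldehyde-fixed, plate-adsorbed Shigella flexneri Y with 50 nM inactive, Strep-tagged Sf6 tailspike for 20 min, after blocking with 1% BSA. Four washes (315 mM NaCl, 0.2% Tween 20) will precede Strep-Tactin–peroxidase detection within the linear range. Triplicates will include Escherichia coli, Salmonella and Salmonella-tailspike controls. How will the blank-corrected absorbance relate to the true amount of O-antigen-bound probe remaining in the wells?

I want to know whether anything besides O-antigen-bound tailspike can hold peroxidase in these wells. Glutaraldehyde reacts mainly with amines, and the Y repeat of rhamnose and N-acetylglucosamine has no free amines, so the receptor should survive fixation. Leftover aldehydes could capture probe, but 1% BSA offers a vast excess of lysines beforehand and also covers the plastic. The inactive tailspike will not appreciably digest its receptor.

Could the probe still stick elsewhere on the cells? To change the reading, that binding would have to rival binding to a very abundant surface polysaccharide, at only 50 nM probe and after four washes in which salt weakens electrostatic adhesion and Tween weakens hydrophobic adhesion. That seems unlikely. Similarly fixed E. coli and Salmonella would reveal general stickiness, while the Salmonella tailspike on Shigella would reveal a tendency of those particular cells to retain a tagged protein.

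Next I consider detection. Strep-Tactin can recognise the bacterial biotin carrier protein, and bacteria have their own haem enzymes. However, these are largely inside fixed cells, poorly accessible to a large conjugate or weak beside horseradish peroxidase. The Salmonella-tailspike wells on Shigella would expose this background too. Trace biotin in the BSA should leave with the washes.

The washes might also remove some specifically bound probe or some cells, although the trimer's multiple sites favour retention on dense O-antigen. Such losses lower both the signal and the amount remaining, so they do not distort the relationship being asked about.

I therefore expect blank-corrected absorbance to be approximately proportional to the O-antigen-bound probe remaining in the wells, with only a small background. Shigella Y with Sf6 tailspike should give a strong signal, and mismatched pairs should lie near the blank. The reading is a sound relative measure, and converting it to an absolute amount would require calibration.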